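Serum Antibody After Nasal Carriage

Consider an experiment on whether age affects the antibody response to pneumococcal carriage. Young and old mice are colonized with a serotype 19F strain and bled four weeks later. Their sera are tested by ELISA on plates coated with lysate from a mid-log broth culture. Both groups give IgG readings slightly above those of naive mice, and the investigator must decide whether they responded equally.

Coat with both biofilm lysate and broth lysate before accepting that the groups are alike. Pneumococci in the nose grow as biofilms, whose proteins differ from those of broth cells, so broth lysate can understate carriage antibodies and conceal differences. First confirm by crystal violet staining that the coating strain forms good biofilms, since poor formers add little signal. Lyse washed, adherent 24-hour growth and mid-log cells identically, coat each at 2 µg/mL, and test every serum, including naive controls, on both. The supporting evidence is limited, so report both readouts.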